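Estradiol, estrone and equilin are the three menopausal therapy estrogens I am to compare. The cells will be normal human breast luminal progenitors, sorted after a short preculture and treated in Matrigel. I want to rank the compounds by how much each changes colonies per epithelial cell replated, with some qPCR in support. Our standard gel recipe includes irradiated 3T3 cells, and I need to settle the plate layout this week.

A ranking needs room between vehicle and estradiol, and our recipe would use most of it up. Feeders nearly double colony-forming frequency on their own, leaving a slim hormone increment.

I'll therefore seed 50,000 progenitors per 50 µL gel and save feeders for the colony assay. Working phenol red-free, I'll allow a week in SF7 with 100 µg/mL bovine pituitary extract, then a week in SF7 with the test estrogens. Controls will be ethanol, 10 nM estradiol, and estradiol with 500 nM fulvestrant. Spare gels get 48 hours of estrogen depletion before dosing, then PGR, GREB1, H19 and ESR1 measurements at 24 hours and maybe day seven. Unchanged PGR and TFF1 won't be enough to condemn a culture.

Is this sure to work? The culture conditions maintain these progenitors, and I expect about twofold from estradiol. Labs' results differ, though, so I'll check equally seeded gels with and without 200,000 feeders for a lifted baseline and compressed response. The gene panel is only worth trying, being unproven in these gels. I'll base the ranking on colony frequencies after feeder-free treatment.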